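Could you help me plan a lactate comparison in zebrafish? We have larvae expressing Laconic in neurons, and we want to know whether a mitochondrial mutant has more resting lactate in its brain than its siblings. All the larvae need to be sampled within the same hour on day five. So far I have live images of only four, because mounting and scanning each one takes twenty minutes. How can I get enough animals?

Try fixing the brains within that hour and imaging afterward. Serial live scans will overrun your window, and in adult fly brains Laconic still reports relative differences after brief cold fixation. That evidence is narrow and does not cover fish, so begin with a pilot.

Bathe freshly dissected brains in PBS with or without 40 mM lactate. Fix them in ice-cold 4% paraformaldehyde for one duration between 30 and 45 minutes, rinse, and mount identically. Excite near 458 nm, remove background by linear unmixing, and calculate R = Venus/mTFP. Lactate should lower R. If it does not, stay with live imaging, because a null result in your mutants would mean nothing.

If it does, use the shift and the scatter to choose your sample size. Process mutants and siblings the same way, with equally short dissection delays, and compare one value per brain for each region. Lower R in mutants would suggest more lactate, without giving a concentration. Pyronic in separate larvae, validated likewise, can help expose artifacts shared by both sensors.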